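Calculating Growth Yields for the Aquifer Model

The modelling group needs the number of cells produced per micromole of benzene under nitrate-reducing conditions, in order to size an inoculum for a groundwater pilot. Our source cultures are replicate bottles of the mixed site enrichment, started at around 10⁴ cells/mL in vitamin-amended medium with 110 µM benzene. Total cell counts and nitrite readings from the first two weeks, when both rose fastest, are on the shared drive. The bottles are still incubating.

The usual calculation divides new cells by benzene consumption, estimated as one-tenth of the nitrite formed. Here, both numbers may reflect organisms growing on medium additives before any benzene is used, making the yield meaningless.

1. Label the early data as nitrate-reducing activity and withhold them from the model, because probably little or no benzene was consumed.
2. Measure benzene by gas chromatography in every bottle, correcting for losses from uninoculated controls. This supplies the real denominator.
3. Choose each bottle's interval by confirmed benzene loss, because replicates start at different times. Nitrite falling behind nitrate consumption is a useful cue to sample.
4. Multiply copy-number-corrected 16S fractions by total counts at both ends of that interval. Use taxa that increase with benzene loss, possibly Peptococcaceae, since totals include organisms that do not degrade it.
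5. Run benzene-free controls to check that those taxa need benzene. Include vitamin-free controls, because vitamins are only suspected as the early donors.
6. Divide new degrader cells per bottle by micromoles of benzene lost over the same interval, so that both numbers describe the same process.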